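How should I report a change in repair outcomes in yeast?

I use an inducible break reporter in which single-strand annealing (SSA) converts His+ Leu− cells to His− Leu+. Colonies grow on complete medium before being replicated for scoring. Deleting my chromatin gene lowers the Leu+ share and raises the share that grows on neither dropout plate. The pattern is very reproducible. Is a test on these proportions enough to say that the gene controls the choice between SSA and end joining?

First sequence the repair junctions of the colonies that grow on neither plate. Take at least 10–20 per strain from the complete-medium masters, and include the parent and some Leu+ clones as controls. Score a restored leucine gene lacking the intervening segment as SSA, score end joining only where you read such a junction, and leave amplification failures unresolved. Until then, the class is unassigned.

This matters because cells can complete SSA and still fail on the selective replica. Anywhere from none to all of your double negatives could be SSA products. A systematic scoring error repeats in every experiment, so a small p-value offers no protection.

Once you have sequences, do the following.

1. Find f, the proportion of tested double negatives with the SSA product, separately for each strain. Attach a binomial interval. Even a unanimous sample of twenty has a 95% lower limit of about 83%, so rare pathways need larger samples.

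2. Recalculate the SSA share as (His− Leu+ count + f × double-negative count) / total colonies, and correct for the uninduced background.

3. Track cleavage over time with qPCR spanning the cut site, referenced to an uncut locus.

4. Track SSA itself with qPCR spanning the restored junction, scaling each strain to its own late sample, such as 24 hours. Compare this with cleavage, because scaling does not remove a delay caused by slow cutting.

5. Present survival, kinetics and junction identity as three findings. Poor survival with late but normal products points to slow or inefficient SSA and does not demonstrate a change of pathway.

You can also give confirmed SSA clones a longer incubation after restreaking without leucine. Eventual growth suggests a lag or reversible silencing, although the cause has not been established. The evidence for this problem is narrow, and your double negatives may really be end joining. If their sequences say so, your counts stand.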